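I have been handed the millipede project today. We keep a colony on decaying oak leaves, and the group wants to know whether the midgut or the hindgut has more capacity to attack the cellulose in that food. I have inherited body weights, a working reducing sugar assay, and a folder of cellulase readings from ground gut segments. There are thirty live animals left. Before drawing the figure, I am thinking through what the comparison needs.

An enzyme can attack a leaf fragment only if it touches it, and ground segments include wall enzymes that may never do so. If those dominate the midgut readings, I could pick the wrong region, however I normalize. I will slit fresh segments in cold buffer, open the peritrophic membrane, and rinse out all the contents before grinding anything. Then I will assay walls and contents separately and rank regions by total activity in the contents, including enzymes bound to particles, per gram of animal. I cannot assume millipedes have this bias, so I will check whether the wall's share differs between regions.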